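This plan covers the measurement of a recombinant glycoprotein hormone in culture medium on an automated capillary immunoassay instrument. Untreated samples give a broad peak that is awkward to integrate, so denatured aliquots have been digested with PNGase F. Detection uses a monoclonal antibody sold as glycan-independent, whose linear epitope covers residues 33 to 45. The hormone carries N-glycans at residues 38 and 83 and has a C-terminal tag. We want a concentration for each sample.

Peak areas from digested samples will not be converted to concentrations until the antibody is shown to bind digested hormone. PNGase F leaves aspartate in place of asparagine 38, inside the epitope. A capillary immunoassay depends on recognition just as a membrane blot does, so the expected sharp peak may be small or missing. The supplier's description does not exclude this. The effect is sparsely documented, and we will test for it as follows.

1. We will run equal amounts of purified hormone after mock, EndoH and PNGase F treatment. EndoH retains the asparagine and may preserve binding, although it will barely shift complex glycans.
2. We will probe parallel capillaries for the tag.
3. We will assess digestion and recovery on a stained gel, with PNGase F alone in one lane to identify its band near 35 kDa.

If the stain and tag persist while the monoclonal's peak shrinks, we will record impaired recognition and quantify through the tag, using identically treated standards. We will not report those samples as containing little hormone.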